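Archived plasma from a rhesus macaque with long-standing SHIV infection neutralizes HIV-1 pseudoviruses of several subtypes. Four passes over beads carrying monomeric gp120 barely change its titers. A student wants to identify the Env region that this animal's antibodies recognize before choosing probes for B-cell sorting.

What would a quick verdict get wrong? It would discard the N332 supersite, although roughly half of broad human plasmas dependent on that site may be poorly depleted by monomers.

What should the student run? Whatever the beads removed, she should compare parental pseudoviruses with single and double supersite glycan knockouts. Consistent titer drops in more than three backgrounds outweigh the bead result.

Does that fraction apply to macaques? It may not, and even human findings conflict. She should check by pairing both assays for each available animal.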